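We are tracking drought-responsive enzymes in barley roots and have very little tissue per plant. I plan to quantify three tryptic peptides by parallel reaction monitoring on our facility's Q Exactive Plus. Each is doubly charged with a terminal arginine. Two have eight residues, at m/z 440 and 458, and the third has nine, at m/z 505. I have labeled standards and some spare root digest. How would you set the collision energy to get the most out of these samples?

The natural first move is to try values near normalized collision energy (NCE) 27. For your lighter pair, that converts to a direct energy of about 22, roughly twice what they are likely to need. Short peptides split readily, and harder collisions probably consume the useful fragments.

Use direct energy instead, starting at the minimum of 10 and adding 2 per run until the response clearly drops. Expect the lighter pair to favor 10-12 and the third peptide 12-14. Those estimates draw on few peptides, so trust your measurements over them.

Chart the areas of about ten leading fragments, singly and combined. The lighter pair may simply fade from the first run onward. If so, state that their maxima are at the instrument limit and that the true optima could be lower.

In root digest, identify an interference-free quantifier for each peptide and take the energy from its own curve, preserving enough qualifier signal for ion ratios. Keep any NCE series separate, and finish by testing your choices against NCE 27 in triplicate.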